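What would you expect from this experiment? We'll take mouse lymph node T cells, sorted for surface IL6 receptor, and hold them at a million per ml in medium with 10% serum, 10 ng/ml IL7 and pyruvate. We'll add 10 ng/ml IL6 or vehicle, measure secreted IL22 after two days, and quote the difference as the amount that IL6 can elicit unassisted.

The common concern is whether the cells can detect IL6 at all, which your receptor sort addresses.

My prediction turns more on the fact that your survival supplement is itself a signal. Something that turns up a cell's responsiveness can be invisible until a trigger arrives. The trigger then appears responsible for everything, although it did only part of the work.

With IL7 as the supplement and IL6 as the trigger, you may well see low vehicle readings and a convincing increase that overstates IL6's ability. These are concentrations at which the pair synergize in one mouse T cell line, where IL6 alone is weak and IL7 alone does next to nothing. I can't promise that in primary cells, but your two conditions couldn't tell you either way.

To get a number you can quote, remove the IL7 physically, since subtraction won't remove its synergy. Wash the cells and set up vehicle, IL6, IL7 and both, keeping IL7 at 10 ng/ml and trying IL6 at 1, 10 and 50 ng/ml. Quote IL6 minus vehicle. If IL7 is helping, the combination minus IL7 should exceed that figure in repeated preparations. Starved cells could produce the same pattern, so include a positive control with and without IL7, count the survivors in each well, and check that the gap holds per viable cell.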